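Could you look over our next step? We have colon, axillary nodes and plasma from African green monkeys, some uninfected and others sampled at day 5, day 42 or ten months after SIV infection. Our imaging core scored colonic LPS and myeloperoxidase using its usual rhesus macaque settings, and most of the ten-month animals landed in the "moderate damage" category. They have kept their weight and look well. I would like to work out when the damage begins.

Score your uninfected green monkeys first, because they may land in that category too. Healthy colon in this species can hold as much LPS and myeloperoxidase as some chronically infected rhesus colon, so the core's categories cannot tell you that damage exists. Here is my plan.

1. Replace the categories with change from the uninfected green monkey baseline, weighed against variation between animals. Use 100 × positive area / tissue area, averaged across about ten 200× fields each.
2. Look for actual breaks with claudin-3. Along three or four stitched stretches at 100×, record 100 × damaged length / total length.
3. Stain the nodes for LPS, and both tissues for E. coli. Run chronically infected rhesus tissue as your positive control.
4. Compare each animal's histology with its plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

I would expect flat LPS, a passing myeloperoxidase rise around day 5, unbroken epithelium and almost empty nodes, which together mean containment. That expectation rests on limited evidence from adult Caribbean-origin males, so let your own controls decide.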